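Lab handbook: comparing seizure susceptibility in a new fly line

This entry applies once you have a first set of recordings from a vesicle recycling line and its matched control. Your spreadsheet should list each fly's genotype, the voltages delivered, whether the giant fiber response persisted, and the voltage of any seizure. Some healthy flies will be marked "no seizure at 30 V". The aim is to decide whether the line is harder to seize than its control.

These records come from raising the voltage until a fly seizes, so every non-responder has received all the weak trains first. Such trains can apparently protect against later seizures despite five-minute rests, and unequally across genotypes. The evidence is from one laboratory, so check each line.

1. Randomize fresh flies of each genotype to start at 5 V or 20 V, rising in 5 V steps to 30 V. This matters most, because starting above the typical responder's threshold skips the potentially protective trains. Adjust for your rig.
2. Keep trains and rests identical, and stop at the first seizure, so that the arms are comparable.
3. Confirm giant fiber responses with single pulses, because failed preparations also produce no seizure.
4. Compare the genotypes' seizing fractions within each arm by Fisher's exact test. This avoids assigning thresholds to non-responders.
5. Compare arms within each genotype before censoring anything, since fixed thresholds predict equal fractions. Resistance in both arms supports lower baseline susceptibility, whereas resistance only from 5 V suggests stimulation history.
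6. If the arms differ, add a 20 V group that first waits 15 minutes, to control for time mounted.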